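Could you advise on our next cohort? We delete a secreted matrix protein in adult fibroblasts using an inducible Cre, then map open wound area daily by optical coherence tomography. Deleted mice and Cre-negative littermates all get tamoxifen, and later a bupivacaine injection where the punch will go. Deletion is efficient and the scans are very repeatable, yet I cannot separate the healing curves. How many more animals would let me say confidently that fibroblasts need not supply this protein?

Most people would first enlarge the cohort or scan at higher resolution. Both improve precision, but neither addresses the injection. Bupivacaine at the wound can slow early closure well beyond the nerve block and cost controls their advantage. Your scanner would then faithfully record matching curves, possibly with a normal closure day, even if the protein matters.

Spend the next cohort on a comparison that includes mice without the drug. Masking rests on little evidence, and other labs' findings are mixed, so treat it as something to check in your model.

1. **Run four arms together.** Randomise deleted and control mice to bupivacaine or saline, keeping tamoxifen identical. Arrange alternative analgesia for all arms with your vet, bearing in mind that it too may affect repair.
2. **Summarise the scans.** Let f(t) be open area divided by day 0 area. Add up [f(t) + f(t+1)]/2 across consecutive days, keeping a separate total for days 0–5. Each mouse contributes one value, however many scans you take.
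3. **Estimate the interaction.** Calculate (deleted − control) under saline minus (deleted − control) under bupivacaine, with a confidence interval. Use pilot variance to choose animal numbers for this contrast.
4. **Compare the control arms.** If drugged controls close more slowly and the genotype gap contracts, that points to masking. If the genotypes match under saline with a narrow interval, you have a credible negative for these conditions.
5. **Examine the background.** Measure the protein in control wounds, and try a second strain before making a general claim.
6. **Rescue any delay.** In deleted mice, put protein on one wound and vehicle on its partner.

Meanwhile, report that you detected no difference under local bupivacaine, that it could conceal one, and that the role of the fibroblast protein is still open.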